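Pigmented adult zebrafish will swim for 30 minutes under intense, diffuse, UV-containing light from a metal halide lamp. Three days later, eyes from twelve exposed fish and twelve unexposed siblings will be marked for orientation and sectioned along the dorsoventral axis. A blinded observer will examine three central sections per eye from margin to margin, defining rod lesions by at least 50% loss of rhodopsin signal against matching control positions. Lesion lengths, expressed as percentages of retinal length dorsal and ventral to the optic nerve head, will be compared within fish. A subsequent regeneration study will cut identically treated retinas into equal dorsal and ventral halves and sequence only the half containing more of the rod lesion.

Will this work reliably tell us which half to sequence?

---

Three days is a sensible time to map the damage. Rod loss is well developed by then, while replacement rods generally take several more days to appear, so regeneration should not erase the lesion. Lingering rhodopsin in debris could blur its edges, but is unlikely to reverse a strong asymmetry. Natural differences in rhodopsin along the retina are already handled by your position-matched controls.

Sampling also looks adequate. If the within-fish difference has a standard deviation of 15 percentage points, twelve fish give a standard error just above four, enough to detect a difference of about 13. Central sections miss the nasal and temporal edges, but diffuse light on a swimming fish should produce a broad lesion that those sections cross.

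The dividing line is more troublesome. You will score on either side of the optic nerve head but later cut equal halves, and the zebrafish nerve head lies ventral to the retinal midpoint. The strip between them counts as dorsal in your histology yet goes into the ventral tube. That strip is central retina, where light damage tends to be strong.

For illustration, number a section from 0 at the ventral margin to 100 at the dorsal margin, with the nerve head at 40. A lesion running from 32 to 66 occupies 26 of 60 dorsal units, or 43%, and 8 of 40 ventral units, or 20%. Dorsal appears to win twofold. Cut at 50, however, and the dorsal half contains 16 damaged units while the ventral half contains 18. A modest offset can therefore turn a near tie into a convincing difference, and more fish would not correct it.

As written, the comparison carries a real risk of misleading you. Expressing each length as a percentage of its own side adjusts for the unequal sizes, but leaves the disputed strip on the wrong side. The narrower the lesion is along the section, the more this matters. One lying wholly between 40 and 50 in my illustration would be scored as purely dorsal, yet all of it would go into the ventral tube. I cannot tell from the lighting arrangement which half will hold more rod damage. Fortunately, your observer already examines each section from margin to margin, so finding out requires no extra fish.

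Keep the exposure and staining, but record the lesion borders along the retinal arc and split that arc at half its length. Compare the two lesion lengths within each fish, and sequence the half that consistently contains more. Recalculate with the boundary moved slightly each way, because a central lesion makes the ranking sensitive to where the blade falls. If the same half still wins, I would be confident in choosing it.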